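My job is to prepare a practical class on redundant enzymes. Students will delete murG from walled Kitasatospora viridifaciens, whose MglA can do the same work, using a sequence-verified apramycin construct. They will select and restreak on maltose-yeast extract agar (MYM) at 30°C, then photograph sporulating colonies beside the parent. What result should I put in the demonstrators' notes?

A faulty construct is the standard fear in a class, but this one has been sequenced. I'm less comfortable that the exercise treats being able to live without a gene as a promise that the mutant can be isolated. Selection reveals only cells that survive the change and found a colony, and their requirements may differ from those of their descendants.

Here the finished mutant looks normal on MYM, but MYM selection doesn't produce it. The cause is unknown. As written, I should expect no true deletions, and students would leave believing that murG has no working backup.

I'll rewrite the exercise so that murG deletions are selected on LPMA, containing 20% sucrose, and kept there through the second crossover. With no recovery frequencies to go on, I'll rehearse it first, allowing up to two weeks for selection. Students will confirm complete gene loss by sensitive PCR and then move straight to MYM. The notes can predict normal sporulation about seven days after that transfer.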